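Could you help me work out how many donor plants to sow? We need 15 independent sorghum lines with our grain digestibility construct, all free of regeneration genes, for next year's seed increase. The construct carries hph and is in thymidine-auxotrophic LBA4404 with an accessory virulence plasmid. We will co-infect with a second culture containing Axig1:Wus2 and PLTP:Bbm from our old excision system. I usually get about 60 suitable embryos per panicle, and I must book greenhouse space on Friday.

A booking based on your present plasmid could buy you a whole season without one usable line. In the excision system, the regenerating cell made its own WUS. With separate cultures, morphogene recipients must stimulate neighbours that hold only your construct, and Axig1 is probably too weak for that. Sowing extra plants will not compensate.

1. Replace the morphogene vector with one carrying PLTP:Wus2 and PLTP:Bbm. Confirm the promoter on Wus2 itself. The case for this change rests on limited evidence, but you can check it by giving a few embryos the old vector.

2. Calculate embryos as events needed divided by independent, morphogene-free events per embryo. With the new vector, assume 0.10, so 15 lines require 150 embryos. Double that for batch variation and poor expression. Your 300 embryos need five panicles, so book six plants at one panicle each to cover controls, and stagger the sowing.

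3. Adjust both cultures to OD550 0.7 with 200 µM acetosyringone and 0.005% Silwet. Mix nine parts digestibility culture with one part morphogene culture.

4. Infect embryos of 1.5–2 mm for five minutes, and treat control embryos with each culture separately.

5. Give them seven days of dark co-cultivation at 24°C and seven days of rest. Mature them on 20 mg/L hygromycin until shoots form, then root without selection.

6. Run PCR for your gene, hph and the morphogenes. Remove escapes and morphogene carriers. The planning rate already allows for these losses.

7. Compare plants from the same embryo by adaptor-ligation PCR of T-DNA junctions, alongside wild type to identify background bands. Count each distinct event once.

8. Recalculate after the first batches, and reserve some spare bench space, because your genotype and construct may yield less. If delivery is good but no trait-bearing shoots appear, investigate Wus2 expression before sowing again.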